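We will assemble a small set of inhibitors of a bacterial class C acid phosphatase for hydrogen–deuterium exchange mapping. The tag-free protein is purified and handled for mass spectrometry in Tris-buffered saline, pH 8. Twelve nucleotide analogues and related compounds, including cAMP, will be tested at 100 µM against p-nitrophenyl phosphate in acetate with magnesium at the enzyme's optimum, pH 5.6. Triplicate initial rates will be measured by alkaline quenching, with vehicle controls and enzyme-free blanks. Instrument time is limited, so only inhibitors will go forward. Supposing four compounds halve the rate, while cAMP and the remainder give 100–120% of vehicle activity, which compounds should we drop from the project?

The assay itself looks sound. Enzyme-free blanks cover spontaneous hydrolysis, alkaline quenching evens out the nitrophenol colour, and 100 µM compound should not sequester much magnesium if that is supplied at the usual millimolar level. Values up to 120% could be scatter or mild stimulation, and I would not build much on them.

What I need from the screen, though, is a prediction of which compounds occupy the protein during exchange. Screening at the catalytic optimum is convenient for measuring rates, but it predicts binding only if affinity carries over to the mapping conditions. Here the screen is at pH 5.6 and the protein is handled at pH 8, a roughly 250-fold difference in proton concentration. Across that interval phosphate monoesters go from mostly monoanion to dianion, histidines lose their charge, and the protonation of the catalytic aspartates and the affinity for magnesium may change.

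cAMP is a diester with essentially the same charge at both values, but that does not make its binding constant, because the pocket changes and so does competition from p-nitrophenyl phosphate. A compound that competes poorly with substrate at the optimum could bind well at pH 8. The four hits could equally weaken, and any with a hydrolysable phosphate could be competing substrates that get consumed during labelling. I cannot predict the direction for each compound, but I think a changed ranking is a substantial risk, and twelve compounds are cheap to retest.

I would drop none yet, including cAMP. I would repeat the panel in the pH 8 Tris-buffered saline with magnesium matched to the exchange experiment, keeping substrate at or below its Km there and using more enzyme or time to offset the slower turnover. I would then check the resulting hits for phosphate release without p-nitrophenyl phosphate. Stable compounds that inhibit at pH 8 should get the instrument time, and those inactive there can be dropped.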